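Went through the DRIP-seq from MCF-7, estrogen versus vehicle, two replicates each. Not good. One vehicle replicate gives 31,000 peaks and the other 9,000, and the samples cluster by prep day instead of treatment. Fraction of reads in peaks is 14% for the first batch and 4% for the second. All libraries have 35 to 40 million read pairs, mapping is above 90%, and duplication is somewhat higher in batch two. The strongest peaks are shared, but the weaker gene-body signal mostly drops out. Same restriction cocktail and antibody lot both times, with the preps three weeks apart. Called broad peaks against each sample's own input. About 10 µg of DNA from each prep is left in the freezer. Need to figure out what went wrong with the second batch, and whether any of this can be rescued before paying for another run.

My best bet is poor enrichment in batch two, since lost weak peaks and higher duplication suggest low IP recovery. Either hybrids degraded during preparation, or the IP suffered from aging antibody, beads or washes. Incomplete digestion comes third.

I'll check digestion on a gel and dot blot 200 ng of each leftover, with and without RNase H. Then I'll run DRIP-qPCR side by side with fresh beads and antibody, using 4 µg each for untreated and RNase H samples, at RPL13A, a lost gene-body site and a negative locus. If batch two recovers, the IP failed and I can remake libraries from those eluates. Otherwise, I need fresh preps.

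Deeper sequencing won't restore enrichment. Meanwhile, I can count reads over shared strong peaks and model batch plus treatment, treating the results as exploratory. Next time I'll process three replicates together and require good qPCR enrichment before sequencing.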